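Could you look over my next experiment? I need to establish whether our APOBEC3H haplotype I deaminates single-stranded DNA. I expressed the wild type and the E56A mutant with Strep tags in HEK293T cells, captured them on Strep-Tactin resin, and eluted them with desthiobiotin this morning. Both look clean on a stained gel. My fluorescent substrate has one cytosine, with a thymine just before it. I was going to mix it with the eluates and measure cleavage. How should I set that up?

Go ahead with your eluates. The preparation known to cause trouble is GST-tagged haplotype I from insect cells, which can lose all detectable activity on leaving glutathione resin. That fusion should be tested on freshly washed beads, because its eluate can give a false negative. Yours is Strep-tagged protein from human cells, which retains activity after desthiobiotin elution, so an ordinary solution assay is appropriate.

1. Estimate the two protein concentrations from your stained gel, and adjust them so that wild-type and mutant reactions receive equal amounts.
2. Prepare a few dilutions of each, at 18 µL per tube. A reasonable starting buffer is 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
3. Include an extra wild-type tube that will receive no glycosylase, and another in which a uracil-containing oligo will replace your substrate.
4. Start each reaction with 2 µL of 1 µM oligo, for a final 100 nM, and allow two hours at 37°C.
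5. Add uracil DNA glycosylase to all but the designated control. After digestion, heat the samples with alkali to cut the abasic sites.
6. Run a denaturing gel, scan it, and subtract the background from each band. Divide product by the sum of product and uncut substrate to obtain the fraction deaminated.

You are looking for a shorter band that strengthens as you add more wild-type protein. It should be missing from the E56A and no-glycosylase lanes, and cleavage there would suggest a contaminating activity or damaged substrate. The uracil oligo should be cut almost completely. If it isn't, repair the detection steps before interpreting anything else.

Should the wild-type band be faint, increase the protein and try a parallel tube with RNase A, as RNA can inhibit this enzyme. If the controls behave, report the soluble activity as measured.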